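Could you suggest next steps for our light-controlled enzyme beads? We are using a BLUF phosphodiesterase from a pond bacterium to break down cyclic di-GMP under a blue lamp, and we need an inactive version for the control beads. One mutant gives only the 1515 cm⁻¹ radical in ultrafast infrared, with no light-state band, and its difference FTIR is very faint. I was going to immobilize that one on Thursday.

Test it before immobilizing it, because it might rival wild-type efficiency. Your lamp can accumulate a state that single flashes barely populate, and faint FTIR may mean some protein is already switched on.

First, look for a slight red shift of the visible flavin band during prolonged illumination, which would suggest switching. Regardless, measure cyclic di-GMP breakdown at several concentrations, in darkness and under your lamp, beside wild type. Accept the control only if both absolute rates are negligible. This caution rests on limited cyclase evidence, so let your rates decide.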